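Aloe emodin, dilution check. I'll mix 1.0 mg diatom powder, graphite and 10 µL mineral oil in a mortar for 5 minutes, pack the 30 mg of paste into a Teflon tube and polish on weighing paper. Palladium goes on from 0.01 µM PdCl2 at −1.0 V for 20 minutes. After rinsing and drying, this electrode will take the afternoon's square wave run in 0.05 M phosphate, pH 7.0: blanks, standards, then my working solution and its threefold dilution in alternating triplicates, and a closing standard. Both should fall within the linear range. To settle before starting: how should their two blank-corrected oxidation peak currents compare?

Aloe emodin has a quinone group that is reduced at negative potentials and reoxidised as the square wave scan moves positive. Within the linear range, the blank-corrected peak current is the concentration multiplied by a sensitivity factor. That factor depends on the electrode area, the paste composition, the palladium deposit, the pH and the scan settings. Both solutions are measured on the same surface in the same buffer, so it cancels in their ratio.

The palladium bath is very dilute: 10 mL would contain only about 10 ng of the metal. A sparse deposit or uneven hand mixing could change the absolute current, but would affect both solutions equally. The standards will establish the sensitivity of this particular electrode.

What could disturb the ratio is a surface that changes during the afternoon, for example through adsorption of aloe emodin. The change would have to be substantial between neighbouring measurements to matter. Alternating the solutions spreads slow drift almost equally across both, and the closing standard will show how much occurred. Appreciable carryover would appear as a diluted sample reading high or creeping upwards across its replicates. Nothing in the plan gives a particular reason to expect this, given the usual rinse and the same waiting time before each scan.

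The working solution should therefore give about three times the blank-corrected oxidation peak current of its threefold dilution, at essentially the same peak potential. For illustration, a working solution giving 3.0 µA would have a dilution giving about 1.0 µA, with scatter of perhaps several percent. I will compare the triplicate means and read both against the afternoon's calibration. Multiplying the diluted result by three should return the concentration of the working solution.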